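Dear colleague,

Dairy chemists use chromatography to measure how much whey protein survives processing. After treatment with a cross-linking enzyme, the peaks can look undiminished although gels show the protein being consumed, probably because the products emerge alongside it. A reaction can go unseen whenever its product takes over the starting material's place in the readout. That brings me to your plan.

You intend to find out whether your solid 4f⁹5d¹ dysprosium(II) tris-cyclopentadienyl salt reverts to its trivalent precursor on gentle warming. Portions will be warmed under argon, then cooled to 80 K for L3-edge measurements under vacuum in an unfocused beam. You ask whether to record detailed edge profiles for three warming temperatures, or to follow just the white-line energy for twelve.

Following one position works only if the product turns up somewhere else. Yours will turn up within about 1 eV, since a 5d electron barely affects the core. Like the whey peak, your white line could look nearly unchanged through substantial conversion, and you would overrate the salt's stability.

Choose the detailed profiles, and compute their second derivatives. The precursor has an additional minimum 2–3 eV below its white-line maximum that is missing from the divalent salt. Include unwarmed salt, precursor and a 1:1 mixture, all calibrated against a foil and smoothed alike. The mixture will show you what a weakened minimum looks like at your noise level. Read its return in a warmed portion as trivalent material, and its absence as qualitative evidence against reversion. Before quoting percentages, measure a series of mixtures.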